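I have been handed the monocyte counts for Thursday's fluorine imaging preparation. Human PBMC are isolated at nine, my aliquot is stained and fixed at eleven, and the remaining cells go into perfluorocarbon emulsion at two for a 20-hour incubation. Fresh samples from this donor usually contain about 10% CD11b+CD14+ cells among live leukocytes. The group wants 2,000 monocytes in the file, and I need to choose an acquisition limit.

If my cells had spent the night in emulsion, I would plan on only 5–12% of the monocyte frequency in a matched unlabeled culture, however good their viability. But my aliquot is fixed three hours before any emulsion is added, so labeling cannot affect it. The ordinary calculation holds, and 2,000 / 0.10 gives 20,000 live leukocyte events. I will allow my usual margin for dead cells and washes, stop at 2,000 monocytes, and record the result as the composition of the starting material.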